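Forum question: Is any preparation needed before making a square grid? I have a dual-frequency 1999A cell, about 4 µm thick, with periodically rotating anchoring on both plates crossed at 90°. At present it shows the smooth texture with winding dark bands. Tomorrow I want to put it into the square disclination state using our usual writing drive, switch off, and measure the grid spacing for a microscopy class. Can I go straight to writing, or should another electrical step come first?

Best answer: The square grid in these cells is metastable, so it can persist with the field off and can even partly return after an attempt to remove it. That is a nuisance for people who want to erase one with direct low-frequency drive. They should sweep down through the crossover, hold below it and switch off, which leaves fewer defects.

You are going in the opposite direction. Your goal is to write the grid, and no preparatory sweep is needed for that. The winding dark bands you see between crossed polarizers are a normal part of the disclination-free texture, so they don't need clearing either.

Use your usual writing settings, with the ordinary attention to temperature, since 1999A heats considerably under drive. After switching off, let the cell relax. A view without polarizers will help the class see the lines, which can be faint between crossed ones. Measure across several grid squares and divide by their number to get the spacing.

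Go straight to writing tomorrow.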